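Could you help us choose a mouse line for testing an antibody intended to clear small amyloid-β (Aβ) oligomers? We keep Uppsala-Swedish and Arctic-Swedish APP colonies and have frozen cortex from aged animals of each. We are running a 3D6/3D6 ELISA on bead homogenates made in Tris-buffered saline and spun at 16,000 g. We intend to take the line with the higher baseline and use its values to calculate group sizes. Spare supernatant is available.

Your 16,000 g spin leaves in aggregates far larger than your antibody's target. Uppsala-Swedish plaques are diffuse and probably shed fragments during homogenisation, whereas dense Arctic-Swedish cores mostly pellet. Uppsala-Swedish could therefore have the higher baseline despite less total Aβ and fewer small oligomers. You might select the line with less target, then miss real clearance against a background of plaque material.

Settle the fraction before calculating group sizes.

1. Mix each spare supernatant, split it and spin one part at 100,000 g.
2. Assay both parts in dilution series to obtain C16 and C100, the concentrations after the respective spins.
3. Calculate 1 − C100/C16. A high value means that the original signal is mostly sedimentable material.
4. Choose the line on C100, and use that fraction's mean and between-animal variation for your power calculation and its concentration as your endpoint.

I would expect Arctic-Swedish to lead, but evidence is sparse, so check at your intended endpoint age. Remaining soluble at 100,000 g does not establish exact size, so also confirm that your antibody binds this fraction.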